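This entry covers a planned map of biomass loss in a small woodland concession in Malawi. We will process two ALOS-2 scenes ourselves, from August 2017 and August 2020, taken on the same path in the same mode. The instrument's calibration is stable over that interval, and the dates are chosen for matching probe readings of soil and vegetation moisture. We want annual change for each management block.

Process both scenes identically and subtract their biomass maps. Cross-calibration and multi-year screening are useful defaults for annual mosaics, where path stripes and sensor offsets can imitate change. Here, one stable sensor views one path in matching season and moisture, with no mosaic adjustments, so direct differencing is appropriate.

1. Apply the same radiometric calibration and terrain correction to both scenes, so that processing introduces no difference.
2. Align them on one grid, because displaced woodland edges would appear as gains and losses.
3. Average linear power to one hectare to reduce speckle.
4. Convert both dates with the same field-based biomass equation, so that they share a scale. Mark dense stands, since backscatter saturates around 50–75 Mg C/ha.
5. Subtract the 2017 values from the 2020 values and divide by the three years elapsed to obtain annual change.
6. Average within each management block, since that is where decisions are made, and report those rates with their uncertainty as the concession's biomass change.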